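Warm a solution of Triton X-114 and it separates into two phases, with lipid-anchored proteins normally entering the detergent. Aggregated ones partly stay in the water and appear anchorless, probably because their lipid is trapped inside the aggregate.

Our cytometry users meet something similar. The receptor Siglec-1 holds on to sugars on its own cell, so one antibody undercounts it until those sugars are removed. Both assays overlook a feature that is present but apparently screened.

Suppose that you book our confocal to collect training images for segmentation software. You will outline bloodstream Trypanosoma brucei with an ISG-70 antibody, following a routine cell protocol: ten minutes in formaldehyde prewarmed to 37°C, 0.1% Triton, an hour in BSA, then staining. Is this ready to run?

Your antibody must get past other molecules that have just been fixed in place, and an inaccessible target gives no signal however plentiful it is. Here the screen is the variant surface glycoprotein coat, and you would spend your booking on cells with no outlines.

ISG-70 staining is lost after fixation at 37°C, probably because the coat is cross-linked over it. Triton does not uncover it afterwards, so please change the fixation itself. Precool the centrifuge to 4°C, dilute the cells with five volumes of ice-cold buffer containing 10 mM glucose, and pellet and wash them. Resuspend on ice, add cold paraformaldehyde to 3%, and keep the tube at 0°C for 10 minutes.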